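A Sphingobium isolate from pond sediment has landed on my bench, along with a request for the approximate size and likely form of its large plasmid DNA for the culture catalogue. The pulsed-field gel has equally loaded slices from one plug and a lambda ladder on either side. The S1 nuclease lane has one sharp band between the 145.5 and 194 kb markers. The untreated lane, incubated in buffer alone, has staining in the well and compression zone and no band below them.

Most people would start by reading the S1 band against the ladder and calling it a linearized circle. Is there any reason not to here?

The reading gets awkward when a band sits at the same position with and without S1. In that case, a plasmid that migrates untreated can conceal a similarly sized circle that only leaves the well after digestion. My untreated lane has no plasmid band, so there is no such migrating plasmid for an opened circle to hide behind. The ordinary reading applies, and I'll work through it.

1. I'll confirm from the run sheet that both slices had the same incubation time and temperature, so that the new band can be attributed to the enzyme.

2. I'll check that the two ladders ran level and that the band lies in the resolved region, clear of the compression zone.

3. I'll measure from the wells to the centre of the band and to the neighbouring markers. The linear ladder is the right standard, because S1 has made the plasmid DNA linear too.

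4. I'll interpolate locally. If f is the fraction of the distance from the 194 kb marker down to the 145.5 kb marker, the size is approximately 194 − 48.5f kb, provided the nearby rungs are about evenly spaced. I'll round the answer to suit the width of the band.

5. I'll record the form as consistent with a circle that was retained in the well until S1 opened it, and file the image with the run conditions.

The entry will say that the isolate carries at least one large, apparently circular plasmid of the measured size. I use "at least" because two circles of nearly equal length could still share an S1 band. The catalogue asks only for approximate size and likely form, so this gel is enough, and I can send the entry today.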